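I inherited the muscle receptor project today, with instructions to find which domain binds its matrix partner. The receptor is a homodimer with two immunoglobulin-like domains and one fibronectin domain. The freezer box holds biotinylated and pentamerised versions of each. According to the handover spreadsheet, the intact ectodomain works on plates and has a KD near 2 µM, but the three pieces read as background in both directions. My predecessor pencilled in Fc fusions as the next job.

What have those wells actually excluded? Very little, since a piece of a homodimer can fail as bait and prey while keeping roughly intact affinity in surface plasmon resonance (SPR). Pentamerising it need not rebuild the native dimer. I have no hits to confirm, but I need the instrument anyway, and all three negatives go on it before I clone any fusions.

I will use a streptavidin chip with 150 response units of tag alone, scaling each construct's capture by its mass divided by the tag's mass. The intact ectodomain gets the same treatment. Monomeric partner, straight off gel filtration, will flow over at 0.2 to 20 µM. Then I will fit the subtracted plateaus against concentration C using R = Rmax × C / (KD + C).

If one piece binds specifically and saturates with a KD near 2 µM across independent preparations, I have the main site, though pairing might still be required. The precedent is only one receptor. If higher density also shows nothing, I will check folding and oligomeric state, then try neighbouring pairs and the fusions.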